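A downstream response can be complete while the protein driving it works at a fraction of its capacity. Bacterial sensor kinases illustrate this well. Mutants that phosphorylate themselves poorly can still switch a cellular reporter fully, so important residues appear unnecessary. Repeating the reporter assay only reproduces the mistake.

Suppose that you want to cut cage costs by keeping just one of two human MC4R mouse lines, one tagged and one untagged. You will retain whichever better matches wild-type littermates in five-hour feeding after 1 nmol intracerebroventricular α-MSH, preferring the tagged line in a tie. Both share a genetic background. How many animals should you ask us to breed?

Your decision likewise hangs on a distant output driven at full strength, which lets partial defects pass. The receptor takes the kinase's place and feeding the reporter's. A tie is likely at any practical group size, so you might discard the better line. Whether the tag does harm is unknown, and this test is unlikely to tell you.

Settle the doses before ordering mice. A nanomole can conceal a humanized receptor's poor sensitivity, which can show at around 40 pmol α-MSH and disappear at 200 pmol. Request a small wild-type cohort first, and find its lowest consistently effective dose using three- to fivefold steps. Plan the comparison around vehicle, that dose and a fivefold larger one. We will then use the pilot's variability to calculate the numbers needed to detect a genotype-by-dose interaction.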